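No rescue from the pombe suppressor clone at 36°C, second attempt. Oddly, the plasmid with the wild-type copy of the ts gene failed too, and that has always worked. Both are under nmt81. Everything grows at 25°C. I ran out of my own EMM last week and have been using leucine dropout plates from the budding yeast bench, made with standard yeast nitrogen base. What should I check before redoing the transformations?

The plates are the likely culprit. Standard yeast nitrogen base contains thiamine, about 0.4 mg per litre or a little over 1 µM, which is enough to repress nmt promoters. As nmt81 is the weakest version, repressed expression could easily be too low for either insert to rescue. Growth at 25°C fits, because leucine selection still works and the cells don't need the insert there.

You probably don't need to transform again. Check the bottle's formulation to confirm the thiamine, then make or borrow proper EMM without thiamine or leucine, with any other supplements your strain needs. Patch three or four existing transformants per plasmid onto it and grow them at 25°C for a day or two before testing. This step matters because cells store thiamine, and the promoter takes roughly 16 to 20 hours of growth to come on, longer at 25°C. Shifted straight to 36°C, they may die before making enough protein.

Then streak or spot the suppressor, the wild-type gene and empty vector on EMM with and without 15 µM thiamine, at both temperatures. Add one of the borrowed plates at 36°C, and include a leucine prototroph without the ts mutation. Rescue only on thiamine-free EMM confirms the explanation and gives you a useful control showing that suppression depends on expression.

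If the strain without the ts mutation also fails on EMM at 36°C, measure the incubator temperature. If it grows but the wild-type plasmid still doesn't rescue after induction, check the plasmid preps by digest and take the ts strain fresh from the freezer. Only then would I redo the transformations, plating directly on your own EMM.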